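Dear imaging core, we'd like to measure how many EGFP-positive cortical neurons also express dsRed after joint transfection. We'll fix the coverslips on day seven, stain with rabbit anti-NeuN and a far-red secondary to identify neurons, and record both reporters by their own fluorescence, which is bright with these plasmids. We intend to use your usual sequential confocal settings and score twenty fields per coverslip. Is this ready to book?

Thanks for the details. With any double-label count, we ask whether something used to reveal one label could attach to the other, because that makes singly labelled cells look doubly labelled. For your pair, the known offender is rabbit anti-RFP. Some of these antibodies also recognise EGFP, and can make green cells appear red when they contain no dsRed.

That requires an anti-RFP antibody in the sample, and yours will contain none. Your rabbit antibody is against NeuN and is read in a separate channel, while the red signal comes from dsRed itself.

So yes, go ahead and book. Use the standard sequential settings, pick out the NeuN-positive green cells, and report the fraction with native red fluorescence as your measure of co-expression.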